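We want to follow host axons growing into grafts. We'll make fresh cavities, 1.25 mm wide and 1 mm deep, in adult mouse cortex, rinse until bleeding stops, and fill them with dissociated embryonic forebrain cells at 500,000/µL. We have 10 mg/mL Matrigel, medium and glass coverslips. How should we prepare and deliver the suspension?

Most people would fear blood displacing the cells, but your rinse covers that. The open choice is how much gel-former to use, and with such choices an ample excess can perform worse than a moderate dose. Lysine hydrochloride, used to quench a fixative, forms its coloured product more slowly in great excess, probably owing to the accompanying salt.

Here, surplus Matrigel can leave gaps along the border your axons must cross, so you could underestimate their ingrowth.

Resuspend the cells in one part Matrigel to four parts cold medium. At 2 mg/mL it falls under the usual firm-gel recommendation, but sets in place. Deliver 1.23 µL, add about 0.5 µL as fluid is absorbed, and wait 10–30 minutes before covering. Labs report differing outcomes, so confirm border contact at two weeks with 1:3, 1:4 and 1:5 before you begin tracing.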